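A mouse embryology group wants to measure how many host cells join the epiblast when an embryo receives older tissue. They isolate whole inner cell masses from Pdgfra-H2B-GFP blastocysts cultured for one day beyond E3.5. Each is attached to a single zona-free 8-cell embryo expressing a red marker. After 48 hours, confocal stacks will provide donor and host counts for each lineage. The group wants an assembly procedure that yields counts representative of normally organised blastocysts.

The procedure follows from what each partner can supply.

First, a normal blastocyst needs a complete outer trophectoderm. A late inner cell mass cannot make this tissue, so host cells must surround the entire donor.

Second, the donor is asymmetric. Its primitive endoderm has formed a polarised layer on one face, leaving epiblast on the other. A single host initially touches only one face and must spread over the rest.

Third, endoderm pointing away from the host remains on the surface. The likely explanation, still unproven, is that early blastomeres can surround endoderm they touch directly, whereas polarised trophectoderm cannot later spread across another polarised epithelium.

It follows that the endoderm must touch the host from the start. Presenting the epiblast seems to favour mixing, but leaves a gap in the trophectoderm. Such embryos can cavitate and even implant, yet fail to reach term. Random pairing would thus mix counts from normal and malformed embryos.

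This gives the following steps.

1. Locate the endoderm by its GFP under a fluorescence stereomicroscope, because a label on all donor cells would not distinguish the faces.
2. Put donor and host separately into M2 with 300 µg/ml phytohaemagglutinin, so that they do not stick prematurely.
3. Rotate the GFP-positive face towards the blastomeres and nudge the partners together until they adhere.
4. Rinse in M2, move each pair into KSOM under oil and verify that the donor has not rolled.
5. At 48 hours, stain for CDX2 alongside the lineage markers. Count normal embryos only where continuous trophectoderm encloses all donor cells, and record those with surface endoderm as failures.

Most correctly assembled pairs should form normal blastocysts. The evidence covers intact donors matured in culture and paired with one host, so freshly flushed E4.5 donors or two-host sandwiches would need their own CDX2 pilot.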